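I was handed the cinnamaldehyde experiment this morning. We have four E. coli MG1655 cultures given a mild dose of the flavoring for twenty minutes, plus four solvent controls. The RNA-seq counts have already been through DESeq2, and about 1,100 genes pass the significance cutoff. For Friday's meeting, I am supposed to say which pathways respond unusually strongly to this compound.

To call anything unusual, I need to know what is usual for each gene. A doubling could be remarkable for an essential enzyme and trivial for a stress protein. Sorting by log2 fold change (LFC) ignores that, and shrinkage only deals with replicate noise.

So my main job is assembling several hundred varied E. coli transcriptomes. After normalizing and filtering, I will fit each gene's standard deviation of log2(RPKM + 1) against its mean in one LOESS curve. The residual plus the average fitted value gives me transcriptional plasticity (TP).

If |LFC| rises with TP among my significant genes, I will fit log10|LFC| on log10(TP), once per direction (LOESS, span 0.5, degree 1). My enrichment ranking becomes sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value.

Score size should then be unrelated to TP, and pathways gained over plain LFC should lean toward low TP. I cannot claim this beats Wald ranking, so Friday's slides will show both and flag new hits for confirmation.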